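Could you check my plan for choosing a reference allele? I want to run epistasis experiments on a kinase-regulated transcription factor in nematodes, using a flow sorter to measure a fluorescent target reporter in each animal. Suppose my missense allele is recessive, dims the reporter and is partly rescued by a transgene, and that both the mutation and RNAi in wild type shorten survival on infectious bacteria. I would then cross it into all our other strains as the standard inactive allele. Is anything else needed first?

Before crossing, give the RNAi to the mutant itself. An allele can meet all your criteria and still make a protein that actively holds its targets down. C. elegans atf-7 P58S does exactly that, and double mutants built with such an allele would not tell you what happens in the factor's absence.

Sort four populations: mutant and wild type, each on RNAi and on empty vector. Normalize fluorescence to body size, and score survival on separate plates. If the mutant brightens on RNAi, its own product causes the defect, even if survival recovers only partly. If it stays dim, confirm that the transcript was depleted.

Next, compare the missense homozygote and missense/null animals with two independent nulls, including wild type and each allele over wild type. A simple loss should be no worse than a null. Measure endogenous targets in nulls and wild type with and without infection, since normal resting expression can conceal failed induction.

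Accept the missense allele as inactive only if verified knockdown fails to revert it and it is no worse than the nulls. Otherwise, use a null as your reference.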